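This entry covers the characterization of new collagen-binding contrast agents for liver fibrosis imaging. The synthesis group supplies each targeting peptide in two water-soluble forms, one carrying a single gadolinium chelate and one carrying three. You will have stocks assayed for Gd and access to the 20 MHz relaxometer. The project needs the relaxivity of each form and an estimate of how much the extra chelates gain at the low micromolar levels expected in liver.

1. Dilute each form to 0.02, 0.05, 0.1, 0.25, 0.5, 1, 1.5 and 2.5 mM Gd, solubility permitting. The span matters because even hydrophilic peptides can associate and tumble more slowly, which may roughly double r1 across this range.
2. Measure T1 at one temperature, replicating the buffer and the weakest samples. An inaccurate blank produces a false trend proportional to 1/c.
3. For every tube, calculate r1 = [1/T1(sample) − 1/T1(buffer)]/c, using seconds and mM Gd. This is the essential step, because a single fitted slope is dominated by the strongest samples and can overstate the dilute value while looking straight.
4. Plot r1 with error bars against log concentration. Quote one relaxivity only if the plot is flat. If it rises, report the curve and use the dilute plateau, which represents unassociated probe. Lacking a plateau, call the lowest reliable value a probable upper bound.
5. Multiply the dilute values by one and three, respectively, and compare them, since these per-molecule figures are closest to liver concentrations.

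Evidence for association is indirect and covers few peptides, so test both forms. Buffer results do not establish collagen-bound relaxivity.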